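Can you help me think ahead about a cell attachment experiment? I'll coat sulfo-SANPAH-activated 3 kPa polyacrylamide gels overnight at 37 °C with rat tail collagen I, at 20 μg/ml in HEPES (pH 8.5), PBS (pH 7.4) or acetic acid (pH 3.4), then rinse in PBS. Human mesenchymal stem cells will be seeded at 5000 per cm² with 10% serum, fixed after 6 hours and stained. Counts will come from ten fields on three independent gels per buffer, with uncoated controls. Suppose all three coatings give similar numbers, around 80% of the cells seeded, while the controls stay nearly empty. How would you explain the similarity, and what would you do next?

Let's start with what a cell needs in order to be counted: enough anchored ligand to hold on through washing. Bare polyacrylamide offers almost none, which fits our empty controls. Once there is enough collagen, adding more barely changes a six-hour count, and at 80% we are probably near the ceiling set by viability and handling losses.

We would expect the coatings themselves to differ. Sulfo-SANPAH's ester reacts with amines fastest at alkaline pH, but also hydrolyses fastest there. Neutral or alkaline conditions at 37 °C encourage collagen to aggregate, whereas acid keeps it soluble and evenly distributed. Coupling is much slower in acid, but we allow a whole night, and retained collagen may also assemble or react with surviving ester during the PBS rinse. Each route could plausibly leave enough for attachment.

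Could the cells be evening things out by laying down their own matrix? They can secrete some within six hours, but it would have to anchor most of the population, and it has little to grip on uncoated polyacrylamide. The empty controls argue against that, so it probably only reinforces attachment that collagen started. Serum proteins get a similar answer, provided our controls were activated and incubated in the same buffers. Fibronectin binding to the collagen may help, but that still depends on the coating.

So we would read the similarity as real: all three buffers leave enough collagen to support near-maximal attachment, although its amount and arrangement may differ. Next we would immunostain collagen on cell-free gels to compare intensity and uniformity, and measure spread area and focal adhesions on the seeded ones. To rank the buffers, we could titrate collagen down, say to 5, 1 and 0.2 μg/ml, and count at 30–60 minutes. If six-hour attachment is all we need, any of them will do, and we can pick the most uniform.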